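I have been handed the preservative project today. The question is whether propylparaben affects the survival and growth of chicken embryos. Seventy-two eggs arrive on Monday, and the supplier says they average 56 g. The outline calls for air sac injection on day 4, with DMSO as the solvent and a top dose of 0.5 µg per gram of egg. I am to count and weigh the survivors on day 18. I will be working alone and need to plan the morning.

What I most need to control is how long each egg stays upright once the DMSO is in. My instinct was to dose a tray and let it soak. But the embryo rides at the top of the yolk, so I would be parking it right under the solvent. A few minutes like that is said to cost embryos, controls included, and unequal waits could look like a paraben effect. Tipping the egg sideways should carry the embryo clear.

That gives me this order of work.

1. I will set the eggs on their sides at 37.5°C and 60% humidity, and find a bench rack that holds them the same way.
2. On day 4, I will candle, pencil in the air sacs and assign live eggs at random, mixing the groups through the morning.
3. I will have the paraffin melted, labels written and solutions made before drilling. Concentration is dose times egg mass over volume, so my top solution is 0.5 µg/g × 56 g ÷ 20 µl, or 1.4 µg/µl.
4. I will disinfect one blunt end, drill over the air sac and release 20 µl onto the inner membrane, leaving it unbroken.
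5. I will seal that egg and lay it flat at once. Until it is down, I touch neither my pen nor another egg.
6. The eggs will go back horizontally into random incubator slots, with turning every six hours.

I know of no controlled test of the upright penalty, and the explanation is only likely. I will therefore rehearse with DMSO-only and untouched eggs and follow them by candling. If solvent losses run well beyond one in ten by day 18, I will examine my speed and any membrane tears, and then consider a smaller volume.

Normal growth could also mean that the paraben never arrived, so I will assay tissue from a few embryos at every dose.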